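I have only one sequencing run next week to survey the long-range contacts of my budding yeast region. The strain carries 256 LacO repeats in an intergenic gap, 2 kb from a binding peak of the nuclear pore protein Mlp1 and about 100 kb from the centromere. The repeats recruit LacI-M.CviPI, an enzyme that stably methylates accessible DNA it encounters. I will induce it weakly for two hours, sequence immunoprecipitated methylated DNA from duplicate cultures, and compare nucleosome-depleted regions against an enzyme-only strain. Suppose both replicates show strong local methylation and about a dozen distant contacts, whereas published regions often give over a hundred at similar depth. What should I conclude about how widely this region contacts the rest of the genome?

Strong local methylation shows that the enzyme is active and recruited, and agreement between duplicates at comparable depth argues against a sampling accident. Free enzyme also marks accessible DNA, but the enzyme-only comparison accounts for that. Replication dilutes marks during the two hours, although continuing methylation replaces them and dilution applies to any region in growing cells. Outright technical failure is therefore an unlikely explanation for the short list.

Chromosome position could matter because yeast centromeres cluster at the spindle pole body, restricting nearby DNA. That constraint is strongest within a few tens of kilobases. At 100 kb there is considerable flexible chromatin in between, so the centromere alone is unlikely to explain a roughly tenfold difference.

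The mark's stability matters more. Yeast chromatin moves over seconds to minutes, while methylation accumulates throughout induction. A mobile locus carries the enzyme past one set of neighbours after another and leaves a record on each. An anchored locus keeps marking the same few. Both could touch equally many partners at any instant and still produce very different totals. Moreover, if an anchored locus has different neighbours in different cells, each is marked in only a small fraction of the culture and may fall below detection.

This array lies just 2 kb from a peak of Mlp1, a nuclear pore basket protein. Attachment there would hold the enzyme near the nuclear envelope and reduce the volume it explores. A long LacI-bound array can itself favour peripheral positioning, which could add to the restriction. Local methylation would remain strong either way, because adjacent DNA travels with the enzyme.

The choice of insertion site is therefore in question. Would an enzyme carried a few kilobases farther along find partners that this one cannot reach? A longer tether should sweep a larger volume, but geometry alone cannot say whether the extra encounters would rise above background. Experimental evidence, though limited, supplies what the argument cannot: positions about 2 kb from a pore attachment commonly yield a few dozen distant contacts at most, whereas positions 6–9 kb away tend to yield a hundred or more. Placement could thus account for the entire shortfall, although limited movement remains an inferred cause and local context may contribute.

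No verdict on how widely the region contacts the genome is justified from this strain. The single run is best spent on a new array about 7–9 kb from the closest Mlp1 peak on either side, multiplexed with the existing array and the enzyme-only control, even if that means swapping to a later slot. Give each count with its distance from the anchor. A much longer list from the new position is likely, though not assured, and would identify the dozen as a placement effect.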